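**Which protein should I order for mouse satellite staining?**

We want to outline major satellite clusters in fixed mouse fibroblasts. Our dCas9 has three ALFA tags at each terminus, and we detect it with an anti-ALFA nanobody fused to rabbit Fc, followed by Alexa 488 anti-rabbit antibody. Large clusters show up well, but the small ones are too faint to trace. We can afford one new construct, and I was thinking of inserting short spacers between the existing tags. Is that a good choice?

**Best answer**

Spend the money on six tags at each terminus. With your two-layer stain, brightness rises almost in proportion to tag number from three to twelve in total, so expect roughly double your current signal. Short spacers add nothing measurable. Avoid twelve per terminus, which labels more weakly with more background.

This guidance rests on an abundant plant repeat, so check it in your fibroblasts. Stain with both proteins at equal concentration, using Atto550-labelled tracrRNA. Subtract nuclear background from each colour, then compare the green-to-red ratios at the foci, along with absolute brightness.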